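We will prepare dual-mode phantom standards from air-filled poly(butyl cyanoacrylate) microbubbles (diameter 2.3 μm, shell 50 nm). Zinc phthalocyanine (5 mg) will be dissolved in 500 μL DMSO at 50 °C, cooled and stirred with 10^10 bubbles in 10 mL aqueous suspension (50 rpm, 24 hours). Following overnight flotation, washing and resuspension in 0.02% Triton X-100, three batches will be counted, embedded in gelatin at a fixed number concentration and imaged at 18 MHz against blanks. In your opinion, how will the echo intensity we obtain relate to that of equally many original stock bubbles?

The loaded bubbles should give about the same echo intensity as equally many stock bubbles, and both should be far brighter than the blanks.

The echo comes from the compressible air core, with its strength set mainly by bubble diameter and by shell stiffness and damping. Loading would therefore matter if the solvent, dye or handling appreciably resized the bubbles or altered their shells, but these conditions are mild. The DMSO is cooled before addition and diluted to just under 5%, leaving an essentially aqueous medium that does not dissolve the polymer. Stirring at 50 rpm is gentle, and these solid shells resist the coalescence and ripening that affect lipid bubbles.

The 5 mg of dye sounds substantial beside a total shell mass of roughly 9 mg. However, zinc phthalocyanine is practically insoluble in water, so most should precipitate and be separated during flotation and washing. Even uptake of a few percent of shell mass would add only roughly 1–2 nm to a 50 nm wall.

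Some bubbles will be lost along the way, but counting after washing corrects for this. Overnight flotation also gives bubbles of this size time to rise through a small vial, limiting selection for larger ones.

The dye should thus add optical absorption for the second imaging mode while leaving the 18 MHz echo close to that of the stock, probably within ordinary batch variation.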